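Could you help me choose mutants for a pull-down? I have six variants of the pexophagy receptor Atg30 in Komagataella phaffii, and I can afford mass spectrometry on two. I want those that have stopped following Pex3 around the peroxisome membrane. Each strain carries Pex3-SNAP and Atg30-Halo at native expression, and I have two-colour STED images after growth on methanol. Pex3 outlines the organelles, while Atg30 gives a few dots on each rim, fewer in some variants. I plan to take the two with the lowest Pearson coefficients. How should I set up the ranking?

Change the labelling before you rank anything, because these images could simply select your two least abundant variants. Halo labels only some molecules, and STED collects few molecules and photons per resolved spot. Your dots locate Atg30, but their profile largely reflects chance detection.

Observed r is roughly true r × √(q1 × q2), where each q is the fraction of that channel's profile variance that is real. With fractions of 0.9 and 0.1, a true 0.7 would read as about 0.2.

1. Rebuild the strains with Pex3-Halo and Atg30-GFP. Halo generally labels more densely than SNAP, so it belongs on the protein that defines the membrane.
2. Image Pex3 by STED with silicon rhodamine. Record GFP confocally, beforehand or interleaved, and check registration.
3. Pilot the dimmest variant. The preference for confocal GFP rests on observed signal quality rather than measured bias, so check that its profiles reproduce. Repeat frames reveal photon noise, but cannot reveal incomplete labelling.
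4. Keep your Atg30-Halo strains to confirm location. Correlate by dual STED only if both profiles prove adequately labelled and reproducible.
5. Match growth time and organelle size, since single peroxisomes can become clusters during longer growth on methanol.
6. Trace each peroxisome in the STED channel, sample both intensities along that contour, and calculate Pearson's r. Compare it with values from circularly shifted profiles.
7. Plot each variant's distribution of r alongside GFP intensity.
8. Compare mean GFP intensity on exposed membrane and at contacts. One coefficient hides redistribution, and unresolved neighbouring membranes can inflate it.

Choose variants whose correlation falls below wild type at comparable brightness and size. Leave very dim variants unranked, and do not read near-zero values from organelles below about 250 nm as independence. Your shortlist will describe co-distribution at confocal resolution.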